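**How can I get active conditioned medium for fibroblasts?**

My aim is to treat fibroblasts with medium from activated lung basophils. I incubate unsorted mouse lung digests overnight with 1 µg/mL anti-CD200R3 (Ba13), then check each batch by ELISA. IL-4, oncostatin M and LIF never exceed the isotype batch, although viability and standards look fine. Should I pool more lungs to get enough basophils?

**Best answer:** Change the antibody before using more mice. In digested lung, Ba13 at that concentration can leave responsive basophils silent, even though they transcribe Cd200r3. Give one million cells per well 1 µg/mL of anti-FcεRIα (MAR-1), which can induce all three cytokines without priming. Take the medium at 3 hours, when background is lower, because the LIF rise disappears by 24. Experience differs among labs, so compare MAR-1, Ba13 and their isotypes on one batch, checking IL-4. Remember that the medium will also contain antibody and other lung cells' products.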